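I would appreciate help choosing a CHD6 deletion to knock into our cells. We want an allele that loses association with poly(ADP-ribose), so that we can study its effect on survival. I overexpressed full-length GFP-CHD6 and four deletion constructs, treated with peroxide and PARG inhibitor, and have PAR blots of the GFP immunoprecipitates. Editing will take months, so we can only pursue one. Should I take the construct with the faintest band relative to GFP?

First measure total PAR in cells expressing each construct, alongside GFP alone. Use 5 µM PARG inhibitor with or without 1 mM peroxide for an hour. Too much CHD6 largely prevents PAR from accumulating, even when degradation is blocked, and your deletions may retain that effect to different degrees. The faintest band could therefore belong to a good binder in cells with little polymer. Dividing by GFP will not correct this.

If any construct depresses induction, choose your allele using equal, externally supplied PAR:

1. Prepare extracts without peroxide treatment, adding protease, PARP and PARG inhibitors. Include full-length CHD6, GFP and GFP-CHD4.
2. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR or biotin, quench with 80 µM biotin, and wash.
3. Mix 5 µL of beads with 2 mg of extract for two hours at 4°C.
4. Wash, elute in hot SDS buffer, and compare GFP in eluates and inputs.

Favor a well-expressed deletion that loses capture while full-length CHD6 and CHD4 bind specifically. It might have lost contact with a bridging partner, so avoid calling the region a direct binding site. Before editing, check its PAR-dependent recruitment by laser micro-irradiation.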